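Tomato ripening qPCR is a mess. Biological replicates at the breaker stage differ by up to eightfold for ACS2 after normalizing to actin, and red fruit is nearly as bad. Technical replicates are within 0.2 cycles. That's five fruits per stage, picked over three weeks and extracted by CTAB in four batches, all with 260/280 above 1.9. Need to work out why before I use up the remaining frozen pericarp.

The likeliest cause is real variation in ripening between your fruits. ACS2 rises steeply with ethylene around breaker, so similar-looking fruits can differ severalfold, especially when picked over three weeks. It also responds to wounding. However, the scatter in red fruit makes extraction batch effects and unstable actin worth checking too. Tight technical replicates only vouch for the qPCR step, and 260/280 says little about degradation or inhibitors.

Start with your existing data. Plot raw ACS2 and actin Ct values within each stage by extraction batch and picking date. With equal RNA input, actin should stay within about one cycle, whereas your eightfold spread is three. Steady actin with variable ACS2 favors biology, while shifts that follow batch implicate the preparation.

Next, use leftover cDNA to measure the ripening markers E8 and PG2a, plus CAC and Expressed, which are generally better fruit references than actin. If ACS2 tracks the markers, staging is the problem. If the spread shrinks with the new references, use their geometric mean. ACS2 varying alone would make me suspect bruising or delays before freezing.

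For the highest and lowest samples, check RNA integrity on a gel and run no-RT controls, treating with DNase if they amplify. Also repeat the RT with neat and fivefold diluted RNA. A shift well below 2.3 cycles indicates inhibition, often from polysaccharides, which LiCl precipitation or a column cleanup should reduce.

Only then use more pericarp. Grind the two most extreme breaker fruits separately under liquid nitrogen, mixing each powder well because breaker fruit ripens unevenly, and extract two small aliquots of each together. If the difference disappears, redo the rest with stages balanced across batches.

If it persists, more extractions won't help. For the next harvest, tag flowers at anthesis, record breaker daily, and sample eight or so fruits per stage at fixed days after breaker. Pick at the same hour and freeze equatorial pericarp immediately after cutting.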